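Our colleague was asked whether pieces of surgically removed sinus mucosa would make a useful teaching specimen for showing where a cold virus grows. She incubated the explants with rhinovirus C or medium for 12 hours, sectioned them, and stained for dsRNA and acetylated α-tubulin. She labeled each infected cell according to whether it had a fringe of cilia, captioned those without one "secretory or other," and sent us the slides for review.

Most people would start by looking for cilia, as she did. However, in airway cultures, rhinovirus C can disperse apical tubulin this early while FOXJ1 remains, so her "secretory" cells may be ciliated ones. She should add FOXJ1 to adjacent sections stained with her panel, label positive cells as ciliated with or without a fringe, and describe the cilia separately.

Culture findings vary among labs and may not extend to explants. She should check that infected cells with fringes retain FOXJ1, and that fringeless FOXJ1-positive cells are rarer in the medium controls.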